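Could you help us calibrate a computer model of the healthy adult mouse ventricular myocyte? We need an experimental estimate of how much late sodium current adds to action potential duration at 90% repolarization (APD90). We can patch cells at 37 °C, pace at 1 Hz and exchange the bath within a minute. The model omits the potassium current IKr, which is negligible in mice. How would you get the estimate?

You will probably be measuring a contribution by blocking it and taking the difference. That difference contains everything the blocker does, so an opposing side action can shrink it or flip its sign. Ecologists face this with BES, which inhibits methane-producing microbes but can raise methane output in oxygenated lake water, perhaps through photosynthetic bacteria.

Your equivalent of total methane is APD90, and the tempting inhibitor is ranolazine. Having little IKr removes its best-known off-target, but leaves any others in place. In fact, under your conditions 30 µM ranolazine prolongs APD90 while inhibiting late current, presumably through other currents that remain unidentified. Your fit would drive the late sodium conductance towards zero.

Use the more selective eleclazine at 10 µM. It shortens APD90 even in wild-type cells, suggesting that your model needs some basal late current. Record baseline and drug values in each cell, with time-matched vehicle cells for drift. Then measure fractional block at the same concentration: step from −120 to −20 mV, subtract the sodium-free trace, and integrate from 350 to 800 ms. Fit the shortening using that measured fraction.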